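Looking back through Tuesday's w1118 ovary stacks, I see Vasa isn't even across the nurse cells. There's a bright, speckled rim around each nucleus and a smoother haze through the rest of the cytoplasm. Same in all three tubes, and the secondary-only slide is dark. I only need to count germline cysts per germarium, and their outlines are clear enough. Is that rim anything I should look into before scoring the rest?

No, that rim is normal. It's the nuage, the perinuclear granules where Vasa concentrates and piRNAs are processed, and the smoother haze is the ordinary cytoplasmic pool. With the same pattern in all three tubes and a dark secondary-only slide, you have a good stain, so carry on scoring.

Count through the z-stack rather than on a projection, which can merge overlapping cysts, and mark each one as you go. Decide beforehand whether you're including the budding region 3 cyst, and keep that rule throughout.

If you later need to separate two-, four- and eight-cell cysts, add anti-Hts (1B1) to the next batch to show the fusome connecting each one.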